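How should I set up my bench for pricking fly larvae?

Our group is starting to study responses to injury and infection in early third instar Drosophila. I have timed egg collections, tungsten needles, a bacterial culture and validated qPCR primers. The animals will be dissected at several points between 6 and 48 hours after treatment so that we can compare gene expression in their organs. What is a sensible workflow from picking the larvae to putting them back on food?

**Best answer:** Build the workflow around a pool of mineral oil. Buffer or bacterial suspension may seem the natural place to prick, but a larva is under internal pressure, and in watery drops its gut and fat body often spill out. Under oil they tend to stay put.

Pipette 50 µL of oil onto roughly eight stacked parafilm sheets. For infection, rinse the larvae and dip them briefly in concentrated bacteria beforehand, at a dose you have piloted. That coating still infects. Sterile injury and unwounded groups go straight into clean oil.

With the site submerged, prick the flank of abdominal segment 7 or 8 using a tip about 1 µm wide. Rest all groups in their oil on ice for ten minutes, reject any with exposed organs, and move the rest to fresh food. At dissection, accept pricked animals only if they show a dark clot.

This advice comes from qualitative experience, so count extrusions and next-day survivors in a practice batch. If you ever inherit a working aqueous protocol, compare both media before switching.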